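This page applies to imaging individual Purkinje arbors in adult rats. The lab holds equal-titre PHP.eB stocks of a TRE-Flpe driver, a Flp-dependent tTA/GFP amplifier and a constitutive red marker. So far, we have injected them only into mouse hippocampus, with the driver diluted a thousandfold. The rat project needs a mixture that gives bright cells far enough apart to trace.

1. Centre the pilot on a driver:amplifier genome ratio of 1:30. Mouse Purkinje cells need roughly 30–300 times more driver than hippocampal cells, because the leaky Flpe expression that starts labelling varies with cell type. Evidence for that figure is thin and does not cover rats.

2. Test 1:3, 1:30, 1:300 and 1:3,000 in replicate, since an untested target needs a wide range. Use the driver neat or diluted 10-, 100- and 1,000-fold, respectively.

3. Combine 1 µl of each driver preparation with 3 µl of amplifier and 1 µl of twofold-diluted marker. Never dilute the finished mixture, because activation drops nonlinearly as genomes per cell fall.

4. Inject about 250 nl locally, and allow three weeks before viewing native fluorescence.

5. Score green cells among red Purkinje cells. Strong red with little green calls for more driver. Weak red points to delivery or tropism, and may warrant another serotype.

6. Adopt the ratio that separates arbors just outside the injection centre, since the centre is always the most crowded part.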